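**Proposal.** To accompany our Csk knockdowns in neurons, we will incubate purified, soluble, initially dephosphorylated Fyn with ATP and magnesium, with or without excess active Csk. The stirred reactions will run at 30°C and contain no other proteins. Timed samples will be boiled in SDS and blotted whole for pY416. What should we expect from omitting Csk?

**Review.** The antibody's inability to tell Src from Fyn is harmless, since no Src is present. I paused longer over measuring the entire sample, because a bulk reading understates a response whenever much of the signal comes from material beyond the treatment's reach.

That is probably why Csk knockdown can barely register in cortical neuron lysates: perinuclear Fyn encounters little Csk and masks activation at the membrane. There, one biotinylates the surface, lyses without SDS, and compares pY416 in the streptavidin pull-down with its input.

Such masking requires a sheltered pool, and your stirred solution has none. Every Fyn molecule is equally accessible to Csk. Expect pY416 to accumulate more readily without Csk, by an amount that the time course will have to establish. Boil and blot the whole samples as proposed.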